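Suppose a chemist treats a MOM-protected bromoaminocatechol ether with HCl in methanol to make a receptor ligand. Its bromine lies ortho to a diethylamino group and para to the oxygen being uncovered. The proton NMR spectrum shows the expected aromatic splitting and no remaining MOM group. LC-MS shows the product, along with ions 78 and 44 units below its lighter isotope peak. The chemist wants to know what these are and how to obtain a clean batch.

Start from the masses. Replacing ⁷⁹Br with hydrogen subtracts 79 − 1 = 78 and erases the halogen pattern. Replacing it with ³⁵Cl subtracts 79 − 35 = 44 and gives a 3:1 pair, while preserving the aromatic NMR splitting.

Both products follow if the donor groups allow protonation at the brominated carbon, making bromination reversible:

ArBr + HX ⇌ ArH + BrX

When X is chlorine, ArH sits in a chlorinating mixture and can become ArCl. Adjusting time or temperature leaves that route available. When X is bromine, BrX is Br₂, and rehalogenation can return ArBr. The acid should therefore be HBr, with no chloride present and no electron-rich scavenger to consume Br₂.

In practice, slowly add acetyl bromide (0.30 mL per mmol, about 4 equivalents) to fresh substrate at 0.1 M in dry methanol at −60 °C. Stir for 30 minutes, then about 12 hours at room temperature. Once conversion is complete, evaporate to the hydrobromide and establish its stoichiometry by elemental analysis.

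The mechanism is unproven and experience is limited, so check a small run for both ions.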